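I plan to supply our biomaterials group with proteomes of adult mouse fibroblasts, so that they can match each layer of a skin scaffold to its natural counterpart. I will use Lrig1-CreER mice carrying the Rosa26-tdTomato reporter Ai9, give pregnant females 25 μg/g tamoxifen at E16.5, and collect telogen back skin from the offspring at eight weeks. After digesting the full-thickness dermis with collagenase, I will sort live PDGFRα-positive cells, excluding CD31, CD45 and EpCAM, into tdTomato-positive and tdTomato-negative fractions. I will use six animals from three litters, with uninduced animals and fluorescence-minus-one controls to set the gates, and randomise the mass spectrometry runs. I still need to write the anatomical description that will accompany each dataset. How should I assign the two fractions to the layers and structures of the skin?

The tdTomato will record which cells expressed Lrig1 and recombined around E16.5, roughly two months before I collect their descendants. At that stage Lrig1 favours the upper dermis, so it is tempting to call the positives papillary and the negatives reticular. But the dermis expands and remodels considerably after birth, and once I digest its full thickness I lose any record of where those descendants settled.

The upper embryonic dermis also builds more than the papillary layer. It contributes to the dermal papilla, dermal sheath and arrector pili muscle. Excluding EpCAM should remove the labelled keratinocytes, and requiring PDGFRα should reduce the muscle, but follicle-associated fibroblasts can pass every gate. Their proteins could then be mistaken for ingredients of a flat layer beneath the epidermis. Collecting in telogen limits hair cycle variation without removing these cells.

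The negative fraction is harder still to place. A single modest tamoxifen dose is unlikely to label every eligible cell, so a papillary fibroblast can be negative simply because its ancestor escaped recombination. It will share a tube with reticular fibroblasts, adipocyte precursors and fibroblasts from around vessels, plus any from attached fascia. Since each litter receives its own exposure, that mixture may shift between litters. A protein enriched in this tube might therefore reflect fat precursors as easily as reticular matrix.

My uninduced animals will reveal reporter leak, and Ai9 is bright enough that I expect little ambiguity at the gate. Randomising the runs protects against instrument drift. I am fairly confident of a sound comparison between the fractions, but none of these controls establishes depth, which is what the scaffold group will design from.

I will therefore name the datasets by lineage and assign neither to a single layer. Before wording them, I need to ask whether reticular fibroblasts could be in the positive tube too. Lrig1 only favours the upper dermis, and Ai9 recombines readily, so a deeper cell with weak expression could become permanently and fully red. Descendants of upper cells could also spread downward as the skin grows. Either route would put reticular proteins in the positive dataset, and a description mentioning only upper and follicular cells would hide that risk from the scaffold group.

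The positive description will read, “Fibroblasts descended from cells labelled by Lrig1-CreER at E16.5, likely to include reticular as well as papillary, dermal sheath and dermal papilla cells, and not to be used as an upper dermal reference.” The negative will read, “Unlabelled PDGFRα-positive stromal cells from all depths.” I will section a strip of each mouse's skin before digestion and count labelled and unlabelled PDGFRα-positive cells in the papillary, reticular and fat layers, scoring follicular structures separately. Those measured proportions will accompany each dataset as its anatomical description.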